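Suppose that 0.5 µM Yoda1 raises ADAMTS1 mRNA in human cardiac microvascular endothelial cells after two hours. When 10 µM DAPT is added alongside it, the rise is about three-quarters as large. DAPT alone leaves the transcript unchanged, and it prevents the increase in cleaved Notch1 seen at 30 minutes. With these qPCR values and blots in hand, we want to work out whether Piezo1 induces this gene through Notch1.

Write the induction as R = f(C, N), where C is calcium entry and N is Notch1 signalling. Calcium can influence transcription through ADAM10, γ-secretase and Notch1, or through other routes.

The contribution we want is f(C, N) − f(C, 0), with calcium held constant. However, DAPT can also remove a fraction d of the calcium response, roughly 0.3 at these doses. The observed loss is therefore:

f(C, N) − f((1 − d)C, 0)

Adding and subtracting f(C, 0) gives:

[f(C, N) − f(C, 0)] + [f(C, 0) − f((1 − d)C, 0)]

Only the first bracket belongs to Notch1. The second could explain a missing quarter on its own, though less easily a near-total loss. Neither blocked cleavage nor stable basal expression makes it zero. The procedure follows from this.

First, measure d, since its usual estimate is thinly supported. Using matched doses and timing, load parallel wells with 2 µM fura-2-AM for 60 minutes, wash for 30, and record for 60 seconds before adding Yoda1. Let A be the baseline-subtracted 340/380 integral over a fixed window including the plateau, minus its Yoda1-free control. Then d = 1 − A(inhibitor)/A(vehicle).

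Second, eliminate the second bracket by finding a blockade with d near zero. Cross Yoda1 and vehicle with 5 µM GI254023X, which inhibits ADAM10 without detectably reducing entry. Verify calcium, cleavage at 30 minutes, and HES1, HEY1 and DLL4 alongside ADAMTS1 at two hours. Normalise to the shared vehicle control to avoid near-zero denominators. Because both proteases have other substrates, repeat with NOTCH1 knockdown and measure d again.

Third, do not subtract d from the fractional transcript loss, because f may be nonlinear. Lowering Yoda1 to match DAPT's calcium signal approximates f((1 − d)C, N), a reasonable but unvalidated comparator.

Finally, infer dependence if the calcium-sparing interventions reduce induction. If they suppress cleaved Notch1 and leave induction intact, suspect that DAPT acted through calcium entry.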